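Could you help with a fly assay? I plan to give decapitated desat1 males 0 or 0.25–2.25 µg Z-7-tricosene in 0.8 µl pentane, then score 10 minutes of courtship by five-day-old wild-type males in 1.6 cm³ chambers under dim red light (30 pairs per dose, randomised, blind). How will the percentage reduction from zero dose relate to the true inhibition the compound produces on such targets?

The comparison depends on the zero-dose target being a fair baseline, and desat1 males suit that purpose. They carry little of their own 7-tricosene and attract appreciable male courtship, leaving room to see suppression. Your doses run from below to somewhat above the roughly one microgram found on a normal male, so they cover a relevant range.

Pentane could conceivably change a target's attractiveness by redistributing its cuticular hydrocarbons. However, 0.8 µl evaporates within seconds, and the zero-dose flies receive the same volume, so that effect is already in the baseline. The much less volatile tricosene stays on the cuticle through the ten-minute test, where the courting male can taste it. Decapitation removes most responses from the target, red light minimises visual cues, and randomisation and blind scoring guard against systematic differences between groups.

For each dose, calculate 100 × (1 − mean courtship index at that dose / mean index at zero dose). Bootstrap both groups for confidence intervals, since courtship varies considerably between males. With 30 pairs per dose, substantial inhibition should be clear, although neighbouring doses may overlap.

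The percentage reduction should therefore match the true inhibition produced by each applied dose on these targets, within sampling error, with no correction needed.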